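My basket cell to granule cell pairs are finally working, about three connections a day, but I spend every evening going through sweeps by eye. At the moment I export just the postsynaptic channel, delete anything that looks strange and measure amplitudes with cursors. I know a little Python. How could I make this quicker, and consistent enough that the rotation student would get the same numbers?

I'd write one script that finds each presynaptic spike and measures the IPSC by fixed rules. Start keeping both channels, because without the spike you can't separate release failures from failures to fire, or reliably distinguish evoked from spontaneous events.

1. Read the raw files directly with pyABF for Axon files or Neo for most others, which removes the export step.

2. Detect spikes with scipy.signal.find_peaks and align each response to the spike's steepest rise.

3. Replace deleting with logged exclusions. Reasonable starting rules are a missing or extra spike, an unstable baseline, or series resistance above 25 MΩ or changed by over 20%. Never exclude on response size.

4. Subtract a baseline from the 2 ms before the spike. Find the peak of each pair's average IPSC, then measure every sweep's mean over 1 ms around that time, since picking individual maxima turns noise into signal. For trains, subtract the preceding IPSC's fitted decay.

5. Count a success when the response exceeds three noise standard deviations and starts about 0.5 to 3 ms after the spike. Estimate noise by making the same measurement before the stimulus, and include failures in the mean amplitude.

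6. Save a CSV with one row per spike and a summary figure per pair, showing overlaid traces plus amplitude and series resistance over time. That figure becomes your evening check.

Tune the settings on about five pairs you've measured by hand, including a weak and a noisy one, then freeze them in a shared file and rerun everything. Expect slightly smaller amplitudes than with cursors. Have the student run the same five independently, and log any manual overrides, ideally blind to condition.

If you'd rather not maintain code, Stimfit or Easy Electrophysiology can do much of this with saved settings. Either way, put a −5 mV test pulse in every sweep from now on, so that checking access is automatic.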